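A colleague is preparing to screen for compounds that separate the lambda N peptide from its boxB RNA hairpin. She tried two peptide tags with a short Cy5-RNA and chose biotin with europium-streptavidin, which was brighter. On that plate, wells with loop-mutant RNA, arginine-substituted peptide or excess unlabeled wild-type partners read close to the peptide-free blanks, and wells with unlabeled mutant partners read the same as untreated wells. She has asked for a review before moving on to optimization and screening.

Her choice is sound. Picking the brightest format causes trouble when much of its signal is independent of the binding site, as can happen with streptavidin detection of Tat-TAR. In that case, mutants keep signaling and competitors have little effect. Her signal vanishes with either mutant and responds only to wild-type competitors, so it reports the intended interaction. She should keep streptavidin and proceed as follows.

1. Express each well as emission at 665 nm divided by emission at 615 nm, keeping the present buffer and constructs.
2. Cross-titrate peptide and RNA. Choose concentrations below saturation that still give a comfortable window, since excess binding partner makes competition harder to see.
3. Titrate europium-streptavidin separately at those concentrations, and use the smallest amount that gives a strong, steady ratio.
4. Fix the timing. A reasonable starting schedule is 30 minutes for partners and compounds, followed by 30 minutes with detection reagent. Match the solvent concentration in all wells.
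5. Run replicate uninhibited and competitor-treated wells under the final conditions. From their means and standard deviations, calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|, and proceed when it exceeds 0.5.
6. Screen with both controls on every plate. Calculate percent inhibition as 100 × (uninhibited ratio − sample ratio)/(uninhibited ratio − competitor ratio).
7. Retest hits across a concentration series, inspecting both emission channels for quenching or compound fluorescence.
8. Confirm disruption by gel shift. If cellular activity matters, compare an N-dependent reporter with an N-independent reporter and measure viability. Many hits will drop out, and any that are far more potent in cells than in the binding assay may have another target.

Changing tags would cost her time and signal without solving any problem. She can start the titrations now.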